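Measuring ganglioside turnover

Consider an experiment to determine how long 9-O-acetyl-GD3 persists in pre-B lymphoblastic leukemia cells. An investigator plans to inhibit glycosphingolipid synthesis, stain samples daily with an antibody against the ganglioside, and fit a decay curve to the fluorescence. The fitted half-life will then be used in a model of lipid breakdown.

Antibodies against this ganglioside also detect numerous proteins on blots of these cells, including a nucleolin-containing band of about 100 kDa. Similar O-acetylated sugars are the likely cause. Because proteins may contribute to cell staining too, fluorescence need not decay at the lipid's rate.

Collect a pellet at every time point and extract its lipids without alkali, which removes O-acetyl groups. Try mass spectrometry or calibrated thin-layer immuno-overlay to confirm and follow the ganglioside. Report the fluorescence curve as declining antibody reactivity, and fit the lipid's half-life to the extract measurements.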